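A mouse's eyelid need only close by a tenth for some detectors to record a learned blink. Random twitches clear that bar too, and make up more of a poor learner's record. Its blinks therefore look badly timed, even if the real ones are punctual.

An index of antibody binding to gut bacteria compares sequences from coated and uncoated cells. It can vary with the gap in sequencing depth between the two, even after both are trimmed to equal size. The reason is unsettled, but patient groups with unequal gaps could seem immunologically different.

Each measure has a second input, which passes for a finding when it is unevenly shared between groups.

Exercise

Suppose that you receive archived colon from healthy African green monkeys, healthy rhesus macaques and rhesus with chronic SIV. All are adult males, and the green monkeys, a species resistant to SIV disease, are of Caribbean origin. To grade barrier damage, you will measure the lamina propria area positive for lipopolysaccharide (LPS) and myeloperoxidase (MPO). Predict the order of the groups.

Solution

Stained area stands in for leakage, as detected movements stand in for blinks. Its second input, corresponding to twitches or uneven depth, is local uptake, retention and resident cells, which species needn't share.

The actual order has to be known from observation, and rests on few healthy animals. Healthy rhesus come lowest. Healthy green monkeys lie above them, overlapping some infected rhesus, despite intact epithelium and almost no LPS in peripheral nodes. A rhesus cutoff would declare them diseased.

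Blink size and read depth can be recorded and adjusted for, but these stains supply no separate figure for retention, so they cannot rank barriers across species. Compare each animal with uninfected members of its own species. Trace three or four stretches of claudin-3-stained epithelium at 100× and calculate 100 × damaged length / total length. Diagnose failure when staining above baseline comes with breaks and with microbial products in a distant node.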